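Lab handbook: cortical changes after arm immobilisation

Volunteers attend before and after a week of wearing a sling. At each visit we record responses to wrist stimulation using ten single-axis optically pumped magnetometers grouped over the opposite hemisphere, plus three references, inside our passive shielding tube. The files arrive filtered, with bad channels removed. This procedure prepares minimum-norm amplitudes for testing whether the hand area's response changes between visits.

1. After reference regression, provisionally apply homogeneous field correction, because leftover interference can obscure changes between visits. Multiply data and lead field by I − N pinv(N), where N holds the n sensors' unit orientations, and invert at rank n − 3.
2. Compare |peak mean − baseline mean| / baseline standard deviation with and without correction on identical trials. Sensor amplitudes may halve while this ratio improves, so shrinkage alone misleads.
3. Benefit is not guaranteed, so adopt the correction for both visits only if the ratio improves across volunteers and maxima lie near the central sulcus.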